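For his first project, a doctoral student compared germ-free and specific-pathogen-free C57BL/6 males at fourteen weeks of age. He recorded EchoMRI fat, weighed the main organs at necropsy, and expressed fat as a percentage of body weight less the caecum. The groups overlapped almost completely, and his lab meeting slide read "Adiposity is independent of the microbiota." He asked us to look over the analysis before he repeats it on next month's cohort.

**Review.** The slide should say that these scans cannot show whether fat mass is similar. Taking off the caecum improved the denominator, but the numerator is still unreliable. A germ-free caecum weighs about as much as all the mouse's fat, and the instrument seems to read an unpredictable portion of its contents as fat. Anywhere from a few percent to around half of a reading could be spurious, so leaner animals can appear to match their controls.

Recalibrating or applying a standard discount will not remove an error that changes from mouse to mouse. He should also resist rescanning with the caecum cut out, since that can drive up fat readings in conventional controls.

For the next cohort, the conclusion should rest on weighed fat pads, and he will need a partner. He records each body weight at the cull, removes the caecum with its contents and weighs it. He then hands over the carcass under a code. His partner, who must not know the group or have seen the caecum, collects and weighs the interscapular brown, inguinal white and visceral white pads, following the same anatomical borders every time.

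Each pad should be analysed in grams. If the mice differ in build, the model is pad mass = intercept + group effect + slope × size. His caecum-subtracted body weight is a suitable size term. So is lean mass from a live scan, where the caecal contribution is modest and fairly uniform between groups. Whole body weight is unsuitable, being roughly 10% caecum in germ-free animals.

The write-up should call the pads an index of adiposity, as they are only part of total fat. Because the scanner problem has little independent confirmation, he should also keep scanning and plot those readings against combined pad weight. An upward shift or extra spread among the germ-free mice would point to caecal interference.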